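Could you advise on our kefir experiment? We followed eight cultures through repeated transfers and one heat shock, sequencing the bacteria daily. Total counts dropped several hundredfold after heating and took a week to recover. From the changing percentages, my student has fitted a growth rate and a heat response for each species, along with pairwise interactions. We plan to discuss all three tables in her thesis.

The growth table is the doubtful one. Compute the variance of count/mean(count) across all samples, and withhold growth interpretations if it approaches or exceeds 1. Although load multiplies only interactions in log-ratio Lotka-Volterra equations, large swings can leave growth estimates unrelated to their absolute counterparts. Interactions usually fare reasonably well, and perturbation responses fare best.

The evidence is sparse and comes from mice, so check your kefir directly. Fit both log-ratios and log-abundances with ridge, subtract the reference species' coefficients from the absolute fit, and correlate each table separately.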